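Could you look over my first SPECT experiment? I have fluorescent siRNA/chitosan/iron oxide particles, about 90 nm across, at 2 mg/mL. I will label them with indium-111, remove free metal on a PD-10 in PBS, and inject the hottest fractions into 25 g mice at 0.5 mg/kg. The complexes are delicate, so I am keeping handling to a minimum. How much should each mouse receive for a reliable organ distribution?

Add one handling step before you settle the volume: pass the column pool through a sterile 0.22 µm PVDF filter. Complexes like yours can enter a PD-10 well dispersed and emerge in PBS with micron-sized clumps. Those can stick in the pulmonary capillaries and be mistaken for lung delivery. Filtering can restore the size distribution at a cost of around a fifth of the material.

Begin with a practice batch using nonradioactive indium, and size it after labeling, after the column and after the filter. Keep chelator loading as low as efficient labeling permits, since an excess can enlarge particles to around 200 nm, where filtration no longer suits them. Proceed when the filtrate has one population, a polydispersity index under about 0.3, and free siRNA on an agarose gel with heparin but none without it.

On the day, wash the column with about 25 mL PBS, load, and elute in roughly 0.2 mL portions. Measure both fluorescence and counts, and pool the best tubes in which they peak together, about 1 mL altogether. Filter that pool. Then measure the filtrate's activity per milliliter and read its concentration from a fluorescence curve made with your own particles. Run thin-layer chromatography for radiochemical purity, although it cannot reveal clumping.

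Each mouse needs 0.5 mg/kg × 0.025 kg = 0.0125 mg. Divide that by the filtrate concentration. Dilution and losses can weaken the preparation about twentyfold, so using the stock value would badly underdose the animals. If your filtrate were 0.1 mg/mL, you would inject 125 µL. Make sure your protocol permits the volume and that it holds enough activity for SPECT, and enough iron if you add MRI.

Experience is limited to one platform, and better biodistribution is an inference from better sizing. Use your practice batch to establish recovery and siRNA retention with chitosan.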